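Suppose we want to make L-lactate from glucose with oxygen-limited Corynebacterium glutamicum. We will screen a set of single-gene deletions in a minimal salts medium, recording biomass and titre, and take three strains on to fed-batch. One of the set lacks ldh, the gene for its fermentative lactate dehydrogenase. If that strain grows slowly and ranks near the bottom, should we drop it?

Now, there is a case where dropping a slow Δldh strain is a mistake. When the product is 3-amino-4-hydroxybenzoate, the oxygen-limited mutant grows poorly in urea-free CGXII yet outproduces its parent, and urea improves its growth. But look at our product. We want L-lactate, and this deletion removes the enzyme that makes it. Whatever is slowing these cells, better growth would not give them that enzyme back. So the ordinary reading holds. Drop the strain, and give the three places to your best lactate producers.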